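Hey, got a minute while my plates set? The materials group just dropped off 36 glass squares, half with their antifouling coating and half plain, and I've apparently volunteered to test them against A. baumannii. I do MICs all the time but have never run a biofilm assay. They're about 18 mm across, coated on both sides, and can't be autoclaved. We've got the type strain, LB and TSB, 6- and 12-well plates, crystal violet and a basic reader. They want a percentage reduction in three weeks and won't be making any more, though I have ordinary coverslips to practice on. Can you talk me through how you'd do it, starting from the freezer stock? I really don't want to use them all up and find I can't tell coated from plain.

Practice on coverslips in week one, and save the squares until controls stain at several times blank, with replicates within about 20%.

1. Streak the stock on LB agar, grow a colony in broth for about 24 hours at 37°C without shaking, then mix and dilute to OD600 0.05. Static starters tend to give more biofilm on glass than shaken ones at the same OD, making a reduction easier to see.
2. Compare LB and TSB at 24 and 48 hours, static at 37°C, and keep the most consistent strong condition. Include a shaken starter to check the gain for your strain, then grow every starter the same way.
3. Ask whether the coating tolerates 70% ethanol or UV on each face, and 30% acetic acid. Disinfect both types identically.
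4. Stand squares in 12-well plates, half submerged in about 3 mL, because Acinetobacter favors the air-liquid interface. If they won't stand reproducibly, lean them in 50 mL tubes.
5. Dip three times in PBS, air dry, stain in 0.1% crystal violet for 15 minutes, and rinse in water.
6. Extract in fresh 6-well plates with 2 mL of 30% acetic acid (or ethanol), and read 200 µL at 570 to 595 nm.
7. Spend two of each type on a pilot, one inoculated and one sterile, since coatings can bind dye. If yours stains heavily, switch to sonication and CFU counts.
8. Run three independent cultures on separate days, each with three inoculated squares and one sterile blank per type. That leaves four of each spare.

Subtract each type's own blank, calculate 100 × (1 − coated/plain) per run, and report the mean and SD. Check broth OD too, since reduced growth suggests something is leaching.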